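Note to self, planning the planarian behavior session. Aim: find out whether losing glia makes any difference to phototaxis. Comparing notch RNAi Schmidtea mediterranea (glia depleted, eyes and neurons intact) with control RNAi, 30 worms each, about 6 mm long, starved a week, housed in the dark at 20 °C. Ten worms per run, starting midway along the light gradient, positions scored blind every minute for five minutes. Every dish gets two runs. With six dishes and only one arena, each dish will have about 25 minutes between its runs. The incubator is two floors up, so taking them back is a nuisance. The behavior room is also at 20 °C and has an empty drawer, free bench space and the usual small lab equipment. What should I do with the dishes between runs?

The drawer is the obvious choice. It is dark and at 20 °C, so it matches the incubator without two floors of sloshing. Oxygen depletion and evaporation are negligible over 25 minutes, and a week's starvation will not change meaningfully in that time.

Darkness and stillness, however, also give the nervous system a rest. Planarian glia express neurotransmitter uptake and metabolism genes, which suggests a supporting role that could matter most during sustained activity. With eyes and neurons intact, depleted worms might perform normally when fresh and falter only after prolonged stimulation. The first run already tests dark-rested animals. The drawer would make the second a repeat on the same worms, adding some precision but no independent animals, and risking a missed deficit. Since the aim is to find any difference, the interval is better spent keeping them active.

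An open bench provides continuous visual input, but worms in a stationary dish tend to settle against the wall. Slow rocking should discourage that, and is unlikely to injure 6 mm animals. A close lamp would also warm the water, whereas ordinary room lighting should not. Light adaptation or fatigue may weaken phototaxis in controls too, but both groups get the same treatment, so the informative comparison is how much each changes between runs. Combining light and motion leaves the cause of any deficit open, including general fatigue from other effects of notch RNAi, but that can be followed up if a difference appears. The rested comparison is already recorded either way.

Whether a deficit will emerge is uncertain, and three dishes per group will reveal only a fairly large one, but there is reasonable confidence that this is the more informative design. Keep the dishes in the drawer until their first run, then hold them between runs on a slow rocker or shaker under even room light, timing the same 25 minutes for every dish.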